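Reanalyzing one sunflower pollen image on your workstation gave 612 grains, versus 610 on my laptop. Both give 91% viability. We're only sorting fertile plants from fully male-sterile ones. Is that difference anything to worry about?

No, that's nothing to worry about. Two grains out of about 610 is a 0.3% difference in the count, and it could move the viability figure by only about a third of a percentage point. Sampling alone gives you roughly ±2 points at that count, so another field on the same slide would usually differ by more than the two computers do.

Small mismatches like this usually come from slightly different software versions or settings, which tip a couple of borderline objects over a size or threshold cutoff, or split a touching pair differently. You don't need to track it down. Either count is fine to use, and for tidy records I'd run the rest on one machine and note the version and settings.

At 91%, this plant is clearly fertile. Fully male-sterile sunflowers typically have small, shrunken anthers and shed little or no pollen, and any grains you do recover should be almost all empty or unstained. No discrepancy of this size could move a plant from one group to the other.

When you reach the steriles, look at the grain count as well as the percentage, because a few stray grains from a neighbor can give high viability on a nearly empty slide. If you see that, squash anthers from a floret that is just about to open, using clean forceps. Otherwise, carry on sorting as you are.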